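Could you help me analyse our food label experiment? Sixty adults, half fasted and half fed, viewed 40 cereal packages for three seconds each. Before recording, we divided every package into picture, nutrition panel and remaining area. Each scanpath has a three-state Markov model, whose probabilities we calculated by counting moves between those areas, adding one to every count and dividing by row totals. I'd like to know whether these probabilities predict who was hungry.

Data like yours arise when a tracker splits gaze into fixations, each fixation is assigned a state, and movements between states are summarized as probabilities. When the states are hidden and learned from random starting values, significance can depend on the seed, and the whole analysis needs repeating across seeds. Your states are areas drawn beforehand, and your probabilities come from counts. Recalculating them gives identical numbers, so one set of models and an ordinary permutation test will do.

Cross-validate a linear discriminant classifier for each package, starting with the first principal component of the probabilities. Learn the scaling, component and classifier from training participants only, pooling both groups for scaling. Average the accuracy across packages.

Next, reassign the fasted and fed labels among participants 2,000 times, keeping each person's label across packages, and repeat the cross-validation. If b shuffled averages equal or exceed yours, p = (1 + b)/2,001. They should centre near 50%, and a much higher value suggests leakage. Report accuracy, empirical chance and p, alongside fixation counts and durations.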